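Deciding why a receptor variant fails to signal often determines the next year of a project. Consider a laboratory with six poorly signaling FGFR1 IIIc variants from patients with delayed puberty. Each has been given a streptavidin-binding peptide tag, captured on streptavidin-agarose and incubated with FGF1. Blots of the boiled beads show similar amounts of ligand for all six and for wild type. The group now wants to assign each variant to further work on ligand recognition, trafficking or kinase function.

Repeat the binding assay with FGF2 before assigning any variant. Although less basic, FGF1 can adhere strongly to streptavidin-agarose, so a receptor that binds nothing may look normal and enter the wrong project. Evidence for this background is sparse, but incubating FGF1 with bare resin tests it directly.

Give each sample, and a matching portion of empty beads, 5 µg FGF2. Wash with buffer containing 0.3% Nonidet P-40, then PBS. Provided the empty-bead signal is small, subtract it and divide by captured receptor. Test lower doses before excluding a recognition defect.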